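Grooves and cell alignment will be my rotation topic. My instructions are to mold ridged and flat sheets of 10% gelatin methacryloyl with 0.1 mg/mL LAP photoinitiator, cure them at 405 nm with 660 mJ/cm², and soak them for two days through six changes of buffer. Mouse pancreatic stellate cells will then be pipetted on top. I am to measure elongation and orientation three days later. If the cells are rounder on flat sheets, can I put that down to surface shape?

Round pancreatic stellate cells in a light-cured gel can be dead or arrested, because LAP and 405 nm light together damage both the mouse and human cells at normal curing doses. If I were mixing mine into the liquid gel, I would first give them two hours in 5 mM N-acetylcysteine and wash that antioxidant off before embedding.

So where are my cells while the lamp is on? They are still in their flask. They reach the sheets only after two days of washing, by which time the curing radicals are long gone and leftover LAP and its soluble products have been rinsed out. Whichever of those products of curing does the harm, my cells won't be exposed to it. There is nothing here for pretreatment to protect against.

I'll seed both kinds of sheet at the same density, following the instructions as written. On day 3 I'll measure each cell's length-to-width ratio and orientation, average by sheet, and read a difference between ridged and flat sheets as a response to surface shape.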